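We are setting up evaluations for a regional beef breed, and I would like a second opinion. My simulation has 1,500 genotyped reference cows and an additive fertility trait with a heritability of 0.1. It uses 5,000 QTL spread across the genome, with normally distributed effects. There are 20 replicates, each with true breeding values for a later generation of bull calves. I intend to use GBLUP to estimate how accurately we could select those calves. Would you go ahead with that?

Your trait is spread over 5,000 QTL, and that makes GBLUP the right choice. A small reference and low heritability can favour a tuned random forest, even for an additive trait, but that happens when there are only about 50 QTL. A handful of loci then carry much of the genetic variance, and trees can home in on them. In your simulation, even the largest loci contribute very little, so a forest has nothing comparable to exploit. GBLUP's assumption of equal prior variance across markers fits well.

Go ahead as you intended. In each replicate, build the genomic relationship matrix for cows and calves together, estimate the variance components from the cows' records, and predict the calves. Correlate those predictions with true breeding values, and report the mean across the 20 replicates with its standard error. Also regress true on predicted values, looking for a slope close to one.

Accuracy will probably be fairly low, because 1,500 records at this heritability hold little information. Recording more cows is the most direct way to raise it.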